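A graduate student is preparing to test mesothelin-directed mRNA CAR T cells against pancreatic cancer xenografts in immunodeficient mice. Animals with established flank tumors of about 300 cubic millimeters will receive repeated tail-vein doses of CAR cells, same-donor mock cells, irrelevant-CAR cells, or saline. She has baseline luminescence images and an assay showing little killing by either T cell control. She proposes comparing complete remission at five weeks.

Question 1. When would control T cells make late remission a poor measure of CAR benefit?

The danger arises when human T cells, particularly unexpanded ones, are injected locally after near-total removal of a subcutaneous xenograft. They can then clear most remnants without a CAR, and tumor burden during days 2–8 becomes the more informative primary endpoint.

Question 2. Does her experiment create those conditions?

It does not. Her cells must travel through the circulation to an intact, bulky tumor, so there is no small remnant surrounded by a concentrated dose. She can reasonably expect few control remissions and should retain her five-week comparison.

Question 3. How should she size and analyze it?

For 80% power at two-sided 5% significance, she needs roughly 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm. Assuming remission rates of 60% and 10% gives 11, which she should adjust with an exact power calculation because the groups are small. She should randomize by tumor size, assess remission blind, monitor routinely for graft-versus-host disease, and test against both T cell controls with Fisher's exact test.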